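Dear Mira,

To tell a fruit fly's sex from its stained brain, you need to find where males and females differ. Measuring the traditional anatomical compartments misses the best evidence, because the strongly male-enlarged regions don't follow those boundaries. A convenient unit can blend tissue that differs with tissue that doesn't, muting the contrast. Now consider your project.

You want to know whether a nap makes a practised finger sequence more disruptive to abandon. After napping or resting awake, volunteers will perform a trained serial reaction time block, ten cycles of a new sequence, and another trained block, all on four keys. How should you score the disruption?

The block is your traditional compartment, and its opening cycles are the region of interest. People begin adjusting their predictions within two or three cycles, and need about as long to readjust afterwards. Whole-block scoring therefore probably lowers the transfer value and raises the baseline, and could conceal an effect of napping.

Plot median correct reaction time for every cycle. Fix an early window beforehand; two cycles is reasonable, though unvalidated. Subtract the final training cycles from it to obtain the initial cost, and compare your groups on that. Score adaptation as early minus late transfer, less the same difference in training, and report recovery in the return block separately.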